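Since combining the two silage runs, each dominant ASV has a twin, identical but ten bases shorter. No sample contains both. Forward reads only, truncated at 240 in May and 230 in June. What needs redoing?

Redo the May denoising with truncation at 230, then the merge and everything downstream. ASVs are matched by exact sequence, so the same organism read to 240 and 230 bases becomes two features, each confined to its own run. Nothing needs resequencing.

Assuming you're using DADA2, I'd do the following.

- Confirm that each short twin matches the first 230 bases of its partner. If the starts are offset, primer removal or left trimming also differs and needs matching.
- Reprocess May from the raw reads with June's settings, using truncLen = 230 in R or a truncation length of 230 in QIIME 2. June can stay as it is if it was processed separately.
- Learn error rates separately for each run, since their error profiles differ.
- Merge the tables, apply chimera removal consistently and reassign taxonomy.
- Rebuild the tree and repeat prevalence filtering, diversity, ordination and differential abundance. Start from the unfiltered table, because splitting may have pushed real ASVs below your thresholds.

If the raw reads are unavailable, cut the last ten bases from the May ASVs and sum the counts of any that become identical. DADA2's collapseNoMismatch does a similar job. Both are reasonable fallbacks, but reprocessing is cleaner because read length also affects which reads pass filtering and how they are denoised.

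Afterwards, all ASVs should be the same length, and each former pair should be one feature found in both runs. A few distinct May ASVs may merge because they differed only in those last ten bases, which is expected. If twins persist, compare the primer trimming logs first.

Finally, colour the new ordination by run and compare any mock community or sample sequenced in both. Include run in your models where the design allows. If May and June also represent different treatments or ensiling times, any remaining run effect is confounded with the biology, and sequencing a few extracts from each together would help separate them.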